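An entomologist would naturally take a bait that outdraws water to contain something attractive. Fruit flies, though, also linger on droplets of plain agar, sometimes about as long as on bait. Whether they respond to sight, moisture or smell is unknown, but no food is required.

Likewise, an antibody against the marker CD303 can label cultured human blood cells that scarcely make it, probably because they capture antibodies by the constant region. A tube without antibody cannot expose this. In both cases, the blank lacks the reagent's ordinary properties as well as its special one.

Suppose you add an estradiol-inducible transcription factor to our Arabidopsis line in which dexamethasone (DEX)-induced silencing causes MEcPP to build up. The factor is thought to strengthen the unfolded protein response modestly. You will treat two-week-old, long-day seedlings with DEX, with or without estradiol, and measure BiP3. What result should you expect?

DEX alone is your water droplet or antibody-free tube, since it lacks estradiol's incidental effects as well as the factor. The difference you measure will combine the two. As it happens, estradiol can push MEcPP-triggered BiP3 down in plants with no estradiol-inducible construct, without disturbing silencing or MEcPP. The evidence is limited and the size uncertain, so a true enhancer might give a small rise, no change or even a fall, and be wrongly abandoned.

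1. Include parental plants given DEX and estradiol in the first experiment. Add unstressed baselines only if space remains.
2. Alongside them, run parents on DEX plus vehicle, and the new line under both treatments.
3. Match doses and timing, and confirm comparable silencing.
4. Subtract the parent's log2 response to estradiol from the new line's. An enhancer should leave a positive difference.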